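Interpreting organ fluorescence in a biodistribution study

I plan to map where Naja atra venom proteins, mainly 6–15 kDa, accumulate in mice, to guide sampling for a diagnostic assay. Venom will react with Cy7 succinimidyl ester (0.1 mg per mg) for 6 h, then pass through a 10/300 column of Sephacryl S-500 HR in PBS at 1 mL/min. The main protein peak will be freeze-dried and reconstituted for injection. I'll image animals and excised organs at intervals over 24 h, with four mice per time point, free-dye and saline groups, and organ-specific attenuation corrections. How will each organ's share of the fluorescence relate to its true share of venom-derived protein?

I picture a dye molecule entering the reaction, where there is roughly one dye per protein. Over six hours it either meets an amine or hydrolyses, and a substantial fraction, plausibly tens of percent or more, ends up unattached but still fluorescent.

Next it enters Sephacryl S-500 HR, whose pores are built for very large macromolecules and particles. The dye explores nearly all the pore space, but so does a 6–15 kDa protein. Both emerge near the end of the roughly 24 mL column in heavily overlapping peaks. Adsorption might delay the dye a little, but I wouldn't rely on that for purification. The collected peak looks convincingly labelled, and freeze-drying retains everything in it. A few percent of free dye might be tolerable, but here much of the unconjugated dye probably reaches the syringe.

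Inside the mouse, the two finally separate. Venom cytotoxins bind tissue, and circulating small proteins are filtered and taken up by kidney tubules. Free dye follows its own route into urine or bile, depending on its sulfonation. The free-dye group shows that route, but I can't subtract it without knowing the contaminating fraction, and attenuation correction cannot tell which molecule emitted the light.

Even an attached dye may spend its later hours in a lysosome after its protein has been digested. It then marks where venom went, although a diagnostic antibody might find nothing there. That matters most in late kidney and liver samples.

I therefore expect fluorescence shares to misrepresent protein shares, overstating organs that handle free dye, probably liver and gut or early kidney, and understating sites that retain venom. I would switch to Sephadex G-25 or thorough dialysis with a roughly 2–3 kDa cutoff, verify dye removal on a fluorescence-scanned gel with the dye front retained, and confirm the leading tissues by immunoassay before choosing sampling sites.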